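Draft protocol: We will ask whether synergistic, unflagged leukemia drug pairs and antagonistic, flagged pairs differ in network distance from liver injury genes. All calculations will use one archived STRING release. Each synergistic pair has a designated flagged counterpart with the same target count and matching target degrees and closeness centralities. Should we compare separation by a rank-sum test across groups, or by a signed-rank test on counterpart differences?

Comments: Database updates are the usual worry, but a single archived release removes it.

More relevant is that a group score can reflect an incidental trait, as when nucleic acids in lysate raise a fluorescent probe's binding signal without any target. Synergistic, unflagged pairs tend to lie nearer both disease and toxicity genes, possibly because their targets are more numerous or central. For that to create a gap, however, the groups must differ in those traits. Yours do not, so ordinary separation needs no further adjustment for them. You are also asking about position, whereas judging liver risk would call for propagation and enrichment. Take the second option, which respects your design.

1. Calculate raw separation for every drug pair.
2. Subtract each flagged counterpart's value from its synergistic partner's.
3. Apply a two-sided signed-rank test, and report the median difference as a difference in network distance.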